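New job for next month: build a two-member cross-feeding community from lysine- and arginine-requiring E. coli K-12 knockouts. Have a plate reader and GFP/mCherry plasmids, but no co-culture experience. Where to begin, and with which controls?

Start by testing each strain alone. I'd use ΔlysA and ΔargH from one background, with the reporters on matching backbones. Each should grow in M9 with 0.4% glucose only when given its amino acid (about 50 µg/ml).

Grow supplemented precultures, wash three times, and mix at 1:1, 1:9 and 9:1, at a total OD600 of 0.05. Read OD and both colours for 72 to 96 hours at 37°C with shaking, filling edge wells with water.

Include unsupplemented monocultures to reveal carryover, supplemented monocultures for fluorescence calibration, a supplemented co-culture and blanks. Check final ratios by plating, since fluorescence shifts with growth state.

Expect a long lag or no growth, because these knockouts release little amino acid. If they stall, add 1 µg/ml of each or raise the inoculum.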